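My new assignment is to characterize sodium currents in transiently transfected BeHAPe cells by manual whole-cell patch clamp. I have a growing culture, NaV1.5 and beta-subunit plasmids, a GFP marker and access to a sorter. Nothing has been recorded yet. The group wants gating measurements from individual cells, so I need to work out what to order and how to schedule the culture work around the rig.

I cannot borrow the HEK293 routine. Fresh medium and trituration make this line bleb, which can stop gigaohm seals entirely, and restoring beta subunits does not fix it. My priorities are conditioned medium and low shear.

The medium sets my start date. I will grow cells to confluence in IMDM with 10% serum, culture them one more week, filter the medium at 0.22 µm and keep it at 4°C. Younger medium is an untested fallback. Meanwhile, I will sort the larger, diploid cells by forward and side scatter, avoiding Hoechst because it is toxic to them.

I will reverse-transfect with GFP, expecting roughly 30% green cells. At 24 hours I will lift with Versene, then wash and resuspend in conditioned medium. The suspension goes straight through 10 µm nylon mesh, followed by only a little gentle pipetting. I must order that size, since 35–40 µm strainers pass clusters. I will plate several sparse dilutions in conditioned medium on separate 35 mm tissue-culture plastic dishes. Coverslips would need piloting.

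Recording comes 12–16 hours later, 24 at most, and within 36–48 hours of transfection. Each dish lasts about 30 minutes in bath solution, so I will use them singly, perhaps for one cell apiece.

I will select smooth, similarly fluorescent cells and use 1.5–2 MΩ pipettes. I will accept 5–10 pF, currents of 1–12 nA, access below 6 MΩ and compensation above 90%. Because I am selecting on expression, current density cannot tell me about trafficking.

If blebs are everywhere, I will review medium, pipetting and bath time first. The evidence is qualitative and from a single laboratory, with no reported comparison against trypsin or same-day plating. I should expect partial relief and estimate my yield from a practice session.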